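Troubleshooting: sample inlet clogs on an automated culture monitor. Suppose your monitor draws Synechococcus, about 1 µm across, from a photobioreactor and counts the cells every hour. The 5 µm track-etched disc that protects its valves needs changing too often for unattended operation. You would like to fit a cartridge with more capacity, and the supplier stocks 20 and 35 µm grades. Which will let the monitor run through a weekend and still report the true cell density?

Fit a 35 µm pleated polypropylene cartridge. Although 20 µm sounds amply coarse, both spun-bonded and pleated cartridges of that grade lose a third to a half of cultured Synechococcus. Your finer disc gives nearly full recovery, and the 35 µm pleated type can match it. Your brand and strain may not do as well, so pump a counted suspension through the complete inlet at normal flow, two or three times with each filter, and count the output by flow cytometry. Return the monitor to service when cartridge and disc give about the same recovery.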